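Chromatin immunoprecipitation is meant to find where a protein binds DNA. My reading says that it can skip sites near gene starts, possibly because other machinery blocks access, and that a related survey tends to skip those sites again.

Blots have a counterpart. Antibodies from separate companies can converge on a false band, probably because they target overlapping stretches of protein. In both cases, I'd need a test with a different weakness to discover the error.

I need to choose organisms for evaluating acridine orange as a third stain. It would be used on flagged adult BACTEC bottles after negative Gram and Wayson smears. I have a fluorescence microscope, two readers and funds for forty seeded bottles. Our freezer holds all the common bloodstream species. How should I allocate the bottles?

My test will receive only what two kindred methods leave behind, and their overlapping failures will shape that population. The stains are my repeated surveys, and yeasts are the skipped sites, perhaps because few or clumped cells miss the drop. Seeding by ordinary prevalence would mostly test the wrong organisms.

The available evidence, from one centre, makes yeasts about half of the double misses. I'll provisionally give twenty bottles to yeasts, mostly Candida albicans, then adjust using each group's local miss rates after Gram and after Wayson. Since acridine orange also samples a drop, I'll check it against subculture on real double-negative bottles, reporting each group separately.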